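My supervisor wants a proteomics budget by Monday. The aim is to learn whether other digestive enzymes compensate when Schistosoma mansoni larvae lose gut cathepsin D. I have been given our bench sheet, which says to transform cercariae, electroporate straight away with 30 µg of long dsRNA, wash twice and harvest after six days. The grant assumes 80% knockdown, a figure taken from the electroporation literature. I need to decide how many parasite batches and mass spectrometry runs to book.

The words "wash twice" matter more than anything else on that sheet. A protocol that tips the cuvette into 1 ml of culture leaves the worms bathing in 30 µg/ml dsRNA, and that bath does most of the work, probably through swallowing. Ours discards it. I should expect 0–15% knockdown of a gut enzyme, and even a tegument transcript would only halve. We could pay for proteomes of nearly normal worms and wrongly conclude that nothing compensates. I'll check whether the grant's source washed.

First, I'll replace the pulse with six days in 30 µg/ml dsRNA, at about 400 worms per 1 ml well. Extra dsRNA buys little and eventually harms them, so 90 µg/ml is my ceiling. I'll order Basch Medium 169 and add 5% serum, as most would die in RPMI.

That should give over 75% knockdown for gut or tegument genes. If we add targets elsewhere, I'll assume 40–75% and pilot each.

The evidence is narrow and labs disagree, so I want our own check before booking. I'll set up a soak, a pulse plus soak, a pulse plus wash, and a pulse with dsRNA added afterwards, all with matching irrelevant dsRNA. The washed worms will show what the pulse does unaided. I'd repeat this for siRNA, older parasites or another pulse setting.

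The pilot gives me fractional knockdown k and the standard deviation s of paired ΔCt differences. With d = −log2(1 − k), I need about 8(s/d)² + 2 independent batches for 80% power at two-sided 5%. If s is 0.5, that means three or four at 75% knockdown and almost forty at 15%. This only covers confirming knockdown, so the proteomics needs its own variance estimate.

Finally, I'll keep primers outside the dsRNA fragment to avoid amplifying leftover template, and check unrelated transcripts and cathepsin D activity. Appearance won't tell me whether silencing worked.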